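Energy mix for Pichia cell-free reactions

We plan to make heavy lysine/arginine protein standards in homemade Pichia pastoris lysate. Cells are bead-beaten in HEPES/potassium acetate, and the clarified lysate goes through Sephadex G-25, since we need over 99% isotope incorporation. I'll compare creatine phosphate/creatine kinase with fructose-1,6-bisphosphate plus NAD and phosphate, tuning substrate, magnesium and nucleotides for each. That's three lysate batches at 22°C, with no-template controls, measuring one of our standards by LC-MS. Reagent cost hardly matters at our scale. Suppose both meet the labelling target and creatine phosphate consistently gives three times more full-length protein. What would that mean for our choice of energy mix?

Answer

The first thing I'd ask is whether the extra yield could come at the expense of labelling. G-25 removes free amino acids but leaves proteases and metabolic enzymes, so light lysine and arginine can reappear during incubation, especially from breakdown of lysate proteins. However, you've stipulated that both mixes exceed 99% incorporation, and measuring that in the product already captures any such dilution. Creatine's resemblance to arginine doesn't reopen the matter.

Next is whether the sugar phosphate got a fair trial. It depends on glycolytic enzymes surviving extraction and on cofactors that gel filtration strips out, while both substrates and any released phosphate tie up magnesium. A single shared recipe could easily mislead you. But you're restoring NAD and phosphate, tuning substrate, magnesium and nucleotides separately, and repeating across three lysates. A consistent threefold gap after that is a practical difference in your system, whatever its mechanism.

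Could the signal be something other than usable standard? Creatine kinase adds an unlabelled protein, but it joins thousands already in the lysate, and your no-template controls would reveal interfering peptides. Truncated products could inflate a peptide-based measurement, but the advantage you describe is in full-length protein, which is what you need.

That leaves whether one standard speaks for the others. Absolute yields will certainly vary with sequence and folding. Still, the energy mix supplies ATP and GTP to the same translation machinery for every template, so I'd expect the size of the advantage to shift much more readily than its direction. The main attraction of a glycolytic substrate is price, which hardly matters to you, whereas getting the same amount of protein from a third as much homemade lysate saves real work.

So that result would mean what it appears to mean, and I'd be quite confident acting on it. Use creatine phosphate with creatine kinase at your optimised concentrations and start making the standards.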